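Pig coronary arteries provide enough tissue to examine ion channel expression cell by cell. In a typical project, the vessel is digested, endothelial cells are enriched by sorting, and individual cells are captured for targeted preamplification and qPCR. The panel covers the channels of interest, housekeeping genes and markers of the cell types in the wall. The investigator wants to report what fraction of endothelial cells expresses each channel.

That fraction requires a sound definition of an endothelial cell. Demanding that the muscle marker MYH11 be undetectable can be costly, because a preamplified trace then counts the same as full expression. In mouse aorta, fresh endothelial cells can all be weakly positive, leaving none after filtering. Evidence for this is limited, so establish whether pig coronary cells behave similarly before relaxing the rule.

1. Run smooth muscle cells from the same artery as a reference. Use intron-spanning assays, since residual genomic DNA can make every cell type positive.

2. Accept only visually verified single cells expressing GAPDH and HPRT1.

3. Convert each result to 2^(LoD − Ct). The detection limit, LoD, is typically 24, and undetected reactions count as zero.

4. Plot each foreign marker in candidates and reference cells. This is the decisive step. Faint MYH11 in nearly all candidates calls for a threshold, while a few cells at muscle strength suggest contaminants or doublets. Where there is no widespread background, as is usual for PTPRC, exclude on detection.

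5. If a threshold is needed, start midway between the two median MYH11 Ct values, provided that point lies in a clear gap. Retain CDH5-positive cells with a higher Ct or no signal. Label overlapping cells ambiguous.

6. Verify identity with other genes. Look for endothelial ADGRF5 and ADGRL4, with little or no LGR6 and MRGPRF, after checking that these mouse markers distinguish the lineages in pig. Strong expression of both sets suggests a doublet. Faint MYH11 alone proves neither a doublet nor a mesenchymal transition.

7. Tabulate losses by marker and condition, and investigate any filter that removes most candidates. Reassess thresholds in diseased vessels.

8. Calculate the channel frequencies, then repeat with the cutoff moved one or two cycles each way. Treat any channel that tracks residual MYH11 as doubtful.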